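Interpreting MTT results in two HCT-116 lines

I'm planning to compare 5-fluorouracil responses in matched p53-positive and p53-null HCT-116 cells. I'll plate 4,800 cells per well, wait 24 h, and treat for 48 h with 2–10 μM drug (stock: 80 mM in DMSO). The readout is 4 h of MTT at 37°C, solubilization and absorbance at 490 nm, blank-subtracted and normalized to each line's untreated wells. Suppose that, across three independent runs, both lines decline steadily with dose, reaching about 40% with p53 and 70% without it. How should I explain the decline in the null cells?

The decline in the null cells is best explained by the p53-independent actions of 5-FU. Losing p53 makes these cells less sensitive under your conditions, but the drug still reaches its targets.

Cells convert 5-FU to FdUMP, which inhibits thymidylate synthase, depleting the thymidine nucleotides needed for DNA replication. Other metabolites are incorporated into RNA and DNA, disrupting RNA processing and adding to replication stress. None of this requires p53, so null cells still slow down in S phase, and some may die. Cells with p53 also respond to that stress with p21-mediated arrest and apoptosis, which fits their larger fall to 40%.

Since you normalize to untreated wells and the DMSO rises with dose, could the solvent be contributing? Your top dose of 10 μM is an 8,000-fold dilution of the 80 mM stock, giving just 0.0125% DMSO. That is eight times below the routinely tolerated 0.1%, and roughly 40 to 80 times below the level at which growth usually starts to suffer. It cannot plausibly account for a 30% drop.

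MTT reports the total reducing activity in a well, so a reading of 70% does not mean that 30% of the cells died. HCT-116 cells double roughly once a day, and the untreated wells will expand about fourfold during treatment. Completing around one and a half doublings instead of two would give about 70% of the control signal without any death at all.

You could write: "5-FU reduced MTT signal dose-dependently in both lines, to about 40% of control in p53-positive cells and 70% in p53-null cells, consistent with p53-independent growth inhibition and an additional p53-dependent response."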